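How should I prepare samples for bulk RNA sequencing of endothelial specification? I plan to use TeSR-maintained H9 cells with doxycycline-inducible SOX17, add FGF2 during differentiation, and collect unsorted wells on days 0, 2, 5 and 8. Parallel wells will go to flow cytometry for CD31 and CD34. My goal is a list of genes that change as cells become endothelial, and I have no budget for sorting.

Start by changing how you maintain the cells. Bulk RNA averages everything in the well, so unconverted cells dilute endothelial transcripts and contribute their own. H9 cells from TeSR convert less efficiently than H9 cells from E8, which reach about 90% CD31+CD34+. E8's lack of albumin may contribute. Deeper sequencing will not separate a mixed population.

1. Grow the cells in E8 for several passages, starting with three. Take every sample, including day 0, from E8-grown cultures so that the baseline matches the later samples.

2. At 10% confluence, collect day 0 RNA and move the remaining wells into Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid.

3. Give doxycycline at 1 μg/mL on days 0–3 and 5 μg/mL on days 3–5, with daily medium changes.

4. On day 2, collect that time point before disturbing the cells. Treat the continuing wells with Accutase for 5 minutes at 37°C and replate on iMatrix-511 at 18,000 cells/cm² with 5 μM Y-27632.

5. Supply 25 ng/mL FGF2 from replating through the last collection. Cells from E8 still depend on it for strong CD31 expression, and neither VEGF nor EGF replaces it.

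6. On days 5 and 8, collect RNA and stain the parallel wells for CD31 and CD34 together. CD34 and VE-cadherin can turn on in cells lacking CD31, so that pair alone can make a partly converted sample look ready.

7. If the double-positive fraction is low, examine SOX17 induction, the replating and the FGF2 before paying for libraries.

Build your gene list from independent E8-grown time courses, and submit them once flow confirms good conversion.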